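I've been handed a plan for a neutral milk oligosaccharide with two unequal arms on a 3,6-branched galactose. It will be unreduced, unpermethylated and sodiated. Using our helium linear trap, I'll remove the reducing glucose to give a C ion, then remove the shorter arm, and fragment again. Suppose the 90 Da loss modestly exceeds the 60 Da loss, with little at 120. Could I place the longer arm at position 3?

The usual fear with milk sugars is that fragile sialic acids will fall off, but this one is neutral and has none.

I'm less comfortable reading a linkage from a residue that has only just lost a second substituent. A diagnostic pattern may depend on the preceding cleavage as well as on the bond that remains, so I could mistake my own procedure for structure.

At the branching mannose of an N-glycan, removing the 3-arm last turns the 1→6 pattern of 60, 90 and 120 Da losses from about 5:3.5:1 into about 4:6:1. That finding is thinly supported and unexplained, so for galactose it is only a suspicion. Still, if my long arm is at position 6, I would be making the equivalent cut, and could draw the molecule with its arms exchanged.

A modest lead for the 90 Da loss would thus establish neither 1→3 nor a mixture. For 1→3 I want at least five times each other loss. I'll go back to the whole molecule and remove the short arm first, leaving the glucose until last. A shift towards 5:3.5:1 would favour a longer 6-arm. Before reporting, I'll put a known 3,6-branched milk standard through both orders to see whether galactose follows these ratios.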